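A neuroscientist would naturally expect the mouse brain richest in amyloid to give the richest extract. Yet after moderate centrifugation, a brain with less amyloid can give more signal, probably because its loose plaques disperse while dense plaques sink into the discarded pellet.

A parasitologist inspecting deer hides faces a related difficulty. One nodule-forming worm comes away with the skin, whereas another mostly remains on the carcass and goes unrecorded. For both workers, recovery reflects physical attachment as well as abundance.

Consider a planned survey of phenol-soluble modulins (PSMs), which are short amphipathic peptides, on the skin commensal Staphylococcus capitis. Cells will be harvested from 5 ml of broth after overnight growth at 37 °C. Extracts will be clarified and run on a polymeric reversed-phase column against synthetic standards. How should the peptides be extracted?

Clarification sets solids aside, and any target associated with them is scored as absent. Broken bacteria could hold PSMs much as the carcass holds nodules, and sediment as dense plaques do, leaving an underestimate. Here, however, the experimenter can avoid making the debris at all.

In S. aureus, lysostaphin digestion followed by 2% CHAPS recovers less PSM than a CHAPS wash of intact cells, possibly because liberated proteins or lipids adsorb the peptides. This is known for only one strain, so its extension to S. capitis needs testing.

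Begin by vortexing intact cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, then centrifuge. On one divided pellet, compare intact and lysed portions with and without a peptide spike added before centrifugation. Recovery is the spiked result minus the unspiked result, divided by the amount added. Report the wash as extractable surface peptide, and do not assume that a cleared lysate contains the whole cellular pool.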